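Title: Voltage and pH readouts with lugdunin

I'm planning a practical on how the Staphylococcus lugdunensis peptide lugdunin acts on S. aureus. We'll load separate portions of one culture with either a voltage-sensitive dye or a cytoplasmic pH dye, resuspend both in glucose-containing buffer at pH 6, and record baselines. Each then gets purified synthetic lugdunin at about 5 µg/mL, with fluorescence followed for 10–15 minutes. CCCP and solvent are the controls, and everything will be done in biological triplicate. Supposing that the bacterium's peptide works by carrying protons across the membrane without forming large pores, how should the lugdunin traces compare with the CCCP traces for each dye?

Lugdunin should move both traces in the same direction as CCCP, showing depolarization with the voltage dye and cytoplasmic acidification with the pH dye. The solvent traces should stay near baseline. With DiSC3(5), depolarization appears as rising fluorescence as the dye leaves the cells, and with BCECF, acidification appears as a falling signal or excitation ratio. Expect changes within minutes, although their speed and size need not match those of CCCP, since they depend on dose and transport rate.

Glucose-fed S. aureus keeps its interior electrically negative and at roughly pH 7.5. In buffer at pH 6, both gradients drive protons inward. A carrier lets them enter, bringing in positive charge and lowering the internal pH toward that of the buffer. Without large pores, the pH dye stays inside and continues to report on the cytoplasm.

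You might wonder whether synthetic material represents what the bacterium makes. It would need a different structure or a potent membrane-active contaminant to mislead you. Lugdunin is a small, defined cyclic peptide whose thiazolidine ring and stereochemistry can be reproduced by synthesis, and your material is purified. At 5 µg/mL, or roughly 6 µM, even a 1% impurity would be present at only 0.05 µg/mL, and residual counterions would be negligible in buffer. Your students should see the CCCP-like response with both dyes.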